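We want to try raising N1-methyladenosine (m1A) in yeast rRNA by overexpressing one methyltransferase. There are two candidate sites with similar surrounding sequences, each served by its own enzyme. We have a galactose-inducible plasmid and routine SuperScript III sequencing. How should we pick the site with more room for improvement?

Your choice requires putting two different objects on one scale. A scale established on one kind of object tends to credit others with its responsiveness. Chemists who judge coarse copper granules by copper powder expect far too much pesticide breakdown, probably because powder has more surface.

If you judge both sites by the one that disrupts copying more, you may similarly expect too many stops and mismatches from the other. Its apparent room for improvement could consist of methylated molecules copied correctly, and you might overexpress the wrong enzyme.

Despite similar surroundings, weaker m1A signal doesn't establish lower occupancy, and oligonucleotide standards may not transfer to native RNA. Isolate a fragment around each site and measure its nucleosides by LC-MS against an isotope-labelled standard. Multiply m1A/A by the fragment's adenosine count, then pick the lower site, provided the difference exceeds the roughly 10% error.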